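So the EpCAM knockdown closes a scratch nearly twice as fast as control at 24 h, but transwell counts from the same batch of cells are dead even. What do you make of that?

My best bet is that the knockdown changes how cells move as a sheet, which a transwell can miss. A scratch tests cells with established junctions and matrix, while a transwell mostly tests freshly detached cells squeezing through pores towards an attractant. With no junctions holding them back, controls may cross as readily as knockdowns. EpCAM affects junctions and contractility, so both results could be real. Before claiming that, though, I'd exclude two simpler explanations.

The main one is proliferation or unequal starting density, since either can speed closure over 24 hours. Repeat with equally confluent monolayers in 0.5 to 1% serum, or after mitomycin C, typically 10 µg/mL for two hours followed by washing, once you've checked that your line tolerates it. Count parallel wells at the start and end, or use EdU. Image the same positions every two to four hours and compare area covered per length of edge, because percentage closure flatters narrower scratches. A lead that appears by 6 to 8 hours and survives division arrest is good evidence for migration. If it vanishes, growth probably explains it.

The other is a transwell that can't show a difference. A long run towards strong attractant lets controls catch up, while very low counts may mean that pore passage is limiting both groups. Try an earlier endpoint, around 6 to 8 hours, with 0, 2 and 10% FBS below if membranes were crowded. If they were nearly empty, run longer and coat the underside with about 10 µg/mL collagen I or fibronectin.

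In that repeat, let junctions form on some inserts first. Seed enough cells to touch, about 40,000 per 6.5 mm insert, leave 12 hours with serum-free medium on both sides, then move them over serum. This may not work for EpCAM in your line, so check a spare control for junctional E-cadherin at transfer, and compare with freshly seeded cells starved equally long. A difference only after settling points to contact.

If the discrepancy survives those checks, track cells by time-lapse every 10 to 15 minutes, both at the wound edge and in sparse culture on the same coating. Faster movement only in the sheet supports a contact-dependent effect, and E-cadherin and actin staining would be the next step. Faster movement in both suggests a general gain in crawling speed that the transwell doesn't capture. Either way, confirm with a second knockdown sequence or rescue, and report both assays.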